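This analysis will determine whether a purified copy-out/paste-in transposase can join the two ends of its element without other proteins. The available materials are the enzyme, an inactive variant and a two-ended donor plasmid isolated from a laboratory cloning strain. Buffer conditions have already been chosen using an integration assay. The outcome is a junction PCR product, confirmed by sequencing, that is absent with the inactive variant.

The primary analysis will use donor linearized by one backbone cut before transposase is added, with both ends and flanks preserved. An equal amount of supercoiled donor will serve as a comparison and will be cut only after the reaction stops. We will not carry topology over from the integration assay, because supercoiling can favor integration while leaving end joining undetectable. A negative result on supercoiled donor alone will therefore not count as inactivity. Evidence for this preference comes from one enzyme, so both forms will be reported separately, without inferring a fold difference from endpoint bands.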